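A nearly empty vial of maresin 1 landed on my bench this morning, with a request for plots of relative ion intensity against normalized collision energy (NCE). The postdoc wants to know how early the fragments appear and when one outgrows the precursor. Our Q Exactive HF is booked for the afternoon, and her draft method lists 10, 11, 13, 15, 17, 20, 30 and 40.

Five of her settings might buy me one spectrum. Mediator curves on the HF are often level below roughly NCE 18, for reasons that remain unsettled. That is not established for every compound, so I will start with replicates at 10, 18 and 20.

If the first two match within scatter and 20 has moved, I will finish with 22, 24, 27, 32 and 40. A difference between 10 and 18 would justify some of her low points. Three matching spectra would send me higher to find the edge.

After extracting ions within 5 ppm and normalizing to each scan's total, I will fit a shifted, scaled log-normal to each ion, leaving out anything below the edge. Its four parameters need at least five distinct energies. Her draft could supply just four, since the plateau counts once.

I will check residuals at both ends and draw the fitted lines only above the edge. If a fragment is already ahead on the plateau, I will tell her that the crossover is unresolved.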